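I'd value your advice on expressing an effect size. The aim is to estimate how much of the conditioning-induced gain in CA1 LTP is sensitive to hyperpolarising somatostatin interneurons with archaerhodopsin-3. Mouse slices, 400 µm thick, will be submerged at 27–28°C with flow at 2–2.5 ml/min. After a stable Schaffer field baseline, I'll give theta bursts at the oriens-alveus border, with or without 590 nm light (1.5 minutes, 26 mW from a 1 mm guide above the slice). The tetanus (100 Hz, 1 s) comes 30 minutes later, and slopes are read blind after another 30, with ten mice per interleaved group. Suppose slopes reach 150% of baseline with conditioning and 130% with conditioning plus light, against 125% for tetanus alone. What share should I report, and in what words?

Your denominator should be the gain due to conditioning, which is 150 minus 125, or 25 percentage points. With light, 5 points remain, so 20 have been lost.

Could illumination cause that loss by itself? You have about 33 mW/mm² at the guide tip and less at the tissue. Amber light is weakly absorbed by a submerged, perfused slice, so I'd roughly estimate warming of a degree or less, dissipating long before the tetanus. Proton pumping can shift pH in the expressing cells, but after 90 seconds of light that should recover within minutes. To mimic your result, either effect would have to persist for half an hour and remove 40% of the total potentiation. That is unlikely, particularly if slopes are at baseline before the tetanus. A group given light and tetanus without conditioning would confirm this directly.

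I'd report about 80%, in words such as: "Archaerhodopsin-mediated hyperpolarisation of somatostatin interneurons during conditioning reduced the conditioning-induced gain in LTP from 25 to 5 percentage points, a reduction of approximately 80%." Give a confidence interval by resampling mice, and expect it to be wide because this is a ratio of differences. Keep your phrase "sensitive to", since silencing may be incomplete and the remaining 5 points need not represent a separate mechanism.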